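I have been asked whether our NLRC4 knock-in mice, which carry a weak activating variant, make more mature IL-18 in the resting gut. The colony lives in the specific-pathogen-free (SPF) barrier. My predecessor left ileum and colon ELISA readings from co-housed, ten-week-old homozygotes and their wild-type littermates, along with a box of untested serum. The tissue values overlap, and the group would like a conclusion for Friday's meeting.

Much of the IL-18 in a normal mouse intestine is induced by commensals. Both genotypes carry that background, and it can be large enough to hide a mildly overactive inflammasome. Co-housing equalizes it but leaves it in place, so on Friday I will call these readings inconclusive. I need the comparison in germ-free mice, where wild-type IL-18 should nearly disappear while mutation-driven IL-18 can persist.

First I will assay the stored serum, which may show a difference despite SPF housing and help justify several months of work. Then I will ask a gnotobiotic facility to transfer heterozygous embryos into germ-free foster mothers. Intercrossing the offspring will give homozygous and wild-type littermates, which must stay in isolators until harvest, with sterility confirmed by culture and 16S PCR.

I want four groups, covering both genotypes in both kinds of housing, matched for age and sex and sized from pilot variance. The SPF groups stay because a phenotype that needs microbial ligands could vanish in isolators.

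At harvest I will take serum, then flush, weigh and snap-freeze whole ileum and colon, since isolated epithelium may show only precursor. I will assay everything together, normalize to total protein, and blot one mouse per lane to separate the 24 kDa precursor from mature 18 kDa IL-18.

For each segment, I will calculate mutant minus wild type within each housing condition. The germ-free difference minus the SPF difference is the interaction that tests masking.

Support for this explanation is limited to one homozygous line, so I must verify that our own wild-type levels fall steeply without microbes. I will claim increased maturation only with a stronger cleaved band, because the ELISA may also count precursor. Even then, caspase-1 dependence, the source cells and any disease will remain open questions.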